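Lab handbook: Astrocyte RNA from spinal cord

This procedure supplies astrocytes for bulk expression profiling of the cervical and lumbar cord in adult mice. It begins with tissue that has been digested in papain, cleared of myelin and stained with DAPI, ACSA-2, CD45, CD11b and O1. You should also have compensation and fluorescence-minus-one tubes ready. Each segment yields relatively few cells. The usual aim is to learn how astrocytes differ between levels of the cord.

1. Reserve tissue for a pilot. The gating below rests on limited marker evidence from adult whole brain, and cord may stain differently.

2. Select DAPI-negative singlets lacking CD45, CD11b and O1. This removes dead cells, immune cells that bind antibody through Fc receptors, and weakly stained oligodendrocytes.

3. Divide the ACSA-2 signal into high and intermediate populations. This is the critical step. The fluorescence-minus-one tube shows only where background ends. In brain, intermediate events above that point contribute RNA from neurons and endothelium after all the gates in step 2. Poor neuronal survival does not prevent this, possibly because pieces of cells retain RNA while having no nucleus for DAPI to label.

4. Overlay the two populations on forward versus side scatter. Intermediate events have a distinct profile in brain, so look for the same separation to guide your boundary where the fluorescence overlaps.

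5. Test three pilot fractions from each cord level by qPCR: unsorted, high plus intermediate, and high alone. Measure Aldh1l1, Snap25, Syt1, Pecam1 and Tie1 against a reference gene. The last fraction should retain Aldh1l1 with very little of the other four. Narrow the gate if it does not.

6. Once the gate is validated, collect only high events, using one set of criteria throughout. If yield is short, pool matching segments and count each pool as one replicate. Widening the gate could turn unequal carryover into an apparent regional difference.

7. Inspect the finished libraries in log2 transcripts per million, which allows for gene length. Review the pilot genes together with Mog, Pdgfra and Pdgfrb to catch oligodendrocyte, precursor and pericyte material as well.

8. Archive the plots and report the gate. Astrocytes with naturally weak staining may have been left out, and readers need to know which population was profiled.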